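Even brief breaks from serum can lower the number of cultured mouse B cells that switch to IgE antibody. Their activating signals are still there. What has gone is the serum's glucocorticoid, a hormone that supports this particular switch.

Fly cells making large amounts of Hedgehog protein meet a different obstacle. Each molecule needs cholesterol to mature, and ordinary medium may provide too little, so secretion reads low. In both systems, competent cells underperform because something taken for granted is lacking.

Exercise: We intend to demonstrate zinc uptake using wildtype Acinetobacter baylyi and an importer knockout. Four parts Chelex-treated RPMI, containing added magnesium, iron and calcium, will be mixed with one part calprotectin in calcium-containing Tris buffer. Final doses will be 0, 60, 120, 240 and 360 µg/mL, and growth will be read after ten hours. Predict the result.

Solution: The tempting answer, that only the knockout suffers, takes the rest of a depleted medium for granted. Wildtype can display its advantage only while its other needs are met. Manganese is lost in preparation, like the B cells' hormone, and the shortage worsens as protein is added, because calprotectin binds manganese too. Both curves may consequently fall together, wrongly implying that the importer contributes nothing.

A better demonstration keeps manganese abundant while the strains compete for traces of zinc. Add MnCl₂ to 25 µM final at every dose, above the 15 µM that the highest can hold, and leave zinc out. Treat this as the main experiment. Results are not uniform across laboratories, so test the prediction with companion series containing neither metal, 25 µM zinc, and both. Look for a knockout that falls behind with manganese alone and recovers when zinc joins it.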